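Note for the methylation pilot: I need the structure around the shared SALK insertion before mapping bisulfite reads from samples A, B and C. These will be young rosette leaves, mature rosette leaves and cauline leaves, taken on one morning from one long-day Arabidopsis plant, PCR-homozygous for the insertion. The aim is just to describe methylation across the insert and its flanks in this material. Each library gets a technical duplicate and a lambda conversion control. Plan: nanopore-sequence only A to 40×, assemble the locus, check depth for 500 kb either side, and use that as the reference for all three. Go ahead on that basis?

Nanopore sequencing of A registers the sequence of long DNA molecules from young rosette leaves. The assembly is meant to represent the insertion locus in all three samples, so that bisulfite differences can be read as methylation. This requires that the assembly capture the locus and that B and C carry the same structure.

SALK insertions can contain tandem or inverted copies, vector backbone and rearranged flanks, none of which genotyping PCR excludes. Long reads at 40× are well suited to recovering these features, and the depth scan addresses large neighbouring duplications or deletions. A balanced rearrangement would leave depth unchanged, but one joined to the insert should appear in the assembled flanks. A very long array might resist assembly, although that would be evident in the result, and similar reads from other leaves would meet the same obstacle.

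The step left unmeasured is the transfer from A to B and C. Different plants could segregate for additional insertions or rearrangements, but these leaves come from one individual and descend from one zygote. The insertion and any accompanying changes were inherited before the leaves formed. A somatic rearrangement is possible, but it would have to affect this locus and occupy a substantial share of a sample, and nothing described suggests one. Mature leaves undergo more endoreduplication, which multiplies the existing genome without ordinarily creating new junctions. Methylation may differ among the leaves, but that leaves the reference sequence intact and is what the pilot sets out to describe.

Short bisulfite reads may not distinguish identical copies within the insert, in which case those stretches yield an average across copies. Separate assemblies would not improve that. Lambda measures conversion failure, and the duplicates show technical variation. One plant cannot support conclusions about the whole line, but the stated aim is confined to this material.

Go ahead as planned, sequencing only A and using its assembled locus as the reference for all three samples.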